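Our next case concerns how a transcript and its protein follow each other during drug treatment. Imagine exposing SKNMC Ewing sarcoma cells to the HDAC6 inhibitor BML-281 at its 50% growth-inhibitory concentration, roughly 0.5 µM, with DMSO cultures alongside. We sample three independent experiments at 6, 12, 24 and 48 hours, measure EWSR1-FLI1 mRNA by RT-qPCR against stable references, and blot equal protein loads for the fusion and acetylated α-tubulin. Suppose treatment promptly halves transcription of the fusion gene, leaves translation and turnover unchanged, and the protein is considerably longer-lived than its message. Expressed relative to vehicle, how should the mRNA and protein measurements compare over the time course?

We should see the mRNA fall first and the protein follow, with both heading towards roughly half their vehicle values. Halving synthesis halves the eventual level, while each molecule's lifetime sets how quickly it gets there.

For a rough illustration, we can give the message a 2-hour half-life and the protein an effective half-life of 24 hours. The mRNA would be near 56% at 6 hours and essentially 50% from 12 hours onward. The protein would be about 95%, 88%, 77% and 64% at our four time points, so its early decline would be hard to see on a blot. Acetylated α-tubulin should rise early, confirming HDAC6 inhibition.

We might wonder whether BML-281 also acts on other targets at this dose. That bears on why transcription falls, but we have taken the halving as given, and the same kinetics follow whichever enzyme is responsible. We therefore expect the widest gap between message and protein at around 6 to 12 hours, narrowing by 48 hours as the existing protein is replaced.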